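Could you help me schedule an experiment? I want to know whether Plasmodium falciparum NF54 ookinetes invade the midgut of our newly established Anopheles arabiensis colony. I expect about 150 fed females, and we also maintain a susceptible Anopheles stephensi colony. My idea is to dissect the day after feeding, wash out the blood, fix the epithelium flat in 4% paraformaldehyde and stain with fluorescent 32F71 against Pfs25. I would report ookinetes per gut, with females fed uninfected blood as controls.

Plan on serial sections for your answer, because 32F71 fails to reveal ookinetes in paraformaldehyde-fixed sheets. Heavily infected guts look empty, just like your uninfected controls, so you could call a susceptible colony resistant. The evidence covers only one protocol with strain 3D7A. Fixation may alter the epitope, or the trouble may be antibody access or autofluorescence. Here is how to test your version while getting usable counts.

1. Feed your A. stephensi on the same infectious blood as the new colony, and give other females uninfected blood. The new colony cannot be its own positive control, since it might truly resist invasion.

2. At 24–32 hours, put infected and uninfected A. stephensi through your exact sheet protocol. Keep some infected females for oocyst counts on day 10.

3. Read those results together. If ookinetes stain within the epithelium and the uninfected sheets are blank, the protocol is usable. If the sheets are blank but the remaining females carry many oocysts, detection failed. If there are neither ookinetes nor oocysts, the stain is untested and you must repeat the feed.

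4. From the same feed, collect intact blood-fed guts of both species at several times between 24 and 48 hours. Expect most invading ookinetes at 24–32 hours in A. stephensi, but cover the whole range for your new colony.

5. Cut each gut completely into 2 µm sections, stain with Giemsa, and examine every section at 400× and 1000×.

6. Follow each parasite through neighbouring sections so that it is counted once. Tally those inside the epithelium separately from those yet to enter.

If you need flat sheets, another antibody or fixative is worth trying, but neither is known to solve this, and each must pass steps 1 to 3. Until a sheet protocol has passed, report invasion from the sections alone.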